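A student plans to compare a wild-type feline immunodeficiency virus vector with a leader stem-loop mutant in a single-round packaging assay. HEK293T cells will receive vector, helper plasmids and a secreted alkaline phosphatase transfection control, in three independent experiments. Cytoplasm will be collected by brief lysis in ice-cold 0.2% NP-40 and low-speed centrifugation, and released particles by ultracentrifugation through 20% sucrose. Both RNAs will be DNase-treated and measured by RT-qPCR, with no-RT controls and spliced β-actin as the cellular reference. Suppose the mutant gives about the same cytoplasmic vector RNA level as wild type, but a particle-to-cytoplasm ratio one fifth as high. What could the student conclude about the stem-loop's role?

A packaging assay asks how much of the vector RNA available in the cytoplasm ends up in particles. Because the helper plasmids supply the structural proteins, a leader mutation changes the RNA being selected while leaving the particle-making machinery the same. Dividing particle RNA by cytoplasmic RNA then separates poor packaging from poor expression, stability or nuclear export.

That logic depends on the cytoplasmic fraction being cytoplasmic. If nuclei leaked, could an RNA that was stuck in the nucleus look like one that was exported but not packaged? To explain this result, the mutant's true cytoplasmic level would have to be about one fifth of wild type, with leaked RNA supplying the other four fifths of its signal and happening to restore the wild-type value. That would take extensive nuclear breakage or a very large retained pool. Brief lysis in ice-cold 0.2% NP-40 opens the plasma membrane while leaving nuclei largely intact, and the low-speed spin removes them. The minor leakage expected could shift the ratio a little, but it is not a credible source of a fivefold difference.

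The remaining steps support the direct reading. Alkaline phosphatase tracks transfection efficiency, β-actin corrects for cellular RNA input, and DNase treatment with no-RT controls guards against counting plasmid DNA as vector RNA.

Provided the difference is consistent across the three experiments, the student can conclude that **the stem-loop is needed for efficient packaging of the vector RNA**. The mutant RNA accumulates normally in the cytoplasm but is packaged at about 20% of wild-type efficiency, so the element contributes substantially without being absolutely required. Whether it binds Gag directly, promotes RNA dimerization or holds the leader in the right fold is a question for further experiments.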